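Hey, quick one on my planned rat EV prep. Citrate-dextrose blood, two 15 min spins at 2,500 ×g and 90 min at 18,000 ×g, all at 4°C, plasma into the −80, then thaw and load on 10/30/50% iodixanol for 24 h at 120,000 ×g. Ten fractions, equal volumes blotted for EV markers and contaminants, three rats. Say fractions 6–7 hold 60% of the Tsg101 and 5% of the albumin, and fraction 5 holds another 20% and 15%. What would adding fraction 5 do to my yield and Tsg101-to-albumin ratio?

Over 24 hours in iodixanol, vesicles band near their buoyant density, while soluble albumin moves much more slowly and tails into neighbouring fractions. Widening the pool therefore collects the edge of the vesicle band along with more of that tail. With equal-sized fractions, equal loading and unsaturated blots, you can simply add the percentages.

I did wonder about the freeze–thaw, since it can rupture or aggregate some particles. But one cycle in plasma is fairly gentle, and it happens before the gradient, so any shift is already included in your percentages. It won't change this comparison.

Adding fraction 5 takes your Tsg101 yield from 60% to 80%, a gain of one third, while albumin goes from 5% to 20%, a fourfold rise. Your Tsg101-to-albumin ratio, expressed as shares of each total, falls threefold, from 12 to 4. I'd keep 6–7 if purity matters, and add 5 only if you need the extra material and can tolerate the albumin.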